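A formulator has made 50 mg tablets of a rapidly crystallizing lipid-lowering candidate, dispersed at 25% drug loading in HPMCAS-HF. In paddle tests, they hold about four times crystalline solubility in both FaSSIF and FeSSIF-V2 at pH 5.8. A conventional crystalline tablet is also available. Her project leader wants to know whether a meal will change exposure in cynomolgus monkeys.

**1. Can she predict that food will make no difference?**

She cannot yet. Fed monkeys reportedly have an intestinal pH of about 5–6. Her polymer can release well at 5.8 yet hardly dissolve at 5.0–5.5, leaving wet, trapped drug time to crystallize.

**2. What should she measure next?**

She should run both tablets in triplicate in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, plus FaSSIF, for five hours at 75 rpm. She needs each medium's crystalline solubility, Cs, to load at least twice that amount and convert dissolved concentration, C, to S = C/Cs. She should also test gastric pretreatment separately and examine residues by X-ray diffraction.

**3. Which outcome should worry her?**

An S near or below 1 at pH 5.0–5.5, with a pH-insensitive control, warns of lower AUC and Cmax and a peak many hours later. Crystalline residue adds weight, because higher pH downstream may not restore supersaturation. Support for this forecast is limited, so she should verify it in a 48-hour fed/fasted crossover with both tablets.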